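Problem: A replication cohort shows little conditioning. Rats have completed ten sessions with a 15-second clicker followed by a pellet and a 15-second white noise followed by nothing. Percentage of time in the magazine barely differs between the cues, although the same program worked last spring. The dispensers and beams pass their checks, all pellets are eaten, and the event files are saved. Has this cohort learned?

Likely cause: The learning may be in another measure. Under identical training, some rats wait in the magazine, some check it repeatedly, and others merely get there earlier. The most revealing measure can change between cohorts or sessions, and turning time into a ratio cannot recover what time never captured.

Remedy:

1. Extract entries, percentage time and 15 seconds minus first-entry latency for each trial. Enter zeros when there was no activity, and apply one latency rule to rats already inside at onset.
2. Stack all cues and sessions into one table per rat, and z-score its columns. Standardizing by cue or session would erase the differences you want.
3. Run a separate principal component analysis on each table. Multiply each trial's z-scores by the first component's loadings and sum them, with approach scored as positive.
4. Average by rat, cue and session, and test the cue effect. Present all three raw measures too.

Inspect individual curves, since the component can follow session drift. Some cohort differences may remain. Conclude that a rat failed to learn only when every measure agrees.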